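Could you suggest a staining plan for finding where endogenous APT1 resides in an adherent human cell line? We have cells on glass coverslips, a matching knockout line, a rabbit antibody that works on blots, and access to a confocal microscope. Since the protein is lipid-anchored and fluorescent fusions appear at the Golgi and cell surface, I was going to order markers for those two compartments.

The customary choice for a lipid-anchored protein is gentle permeabilization, but that can leave endogenous APT1 invisible, most likely by leaving its epitope hidden. Order a mitochondrial marker too. Native APT1 is mainly mitochondrial, and the fusion pattern seems to be caused by the bulky tag.

1. Fix parental and knockout cells in 3% paraformaldehyde for 20 minutes at 37°C. Wash, quench for 10 minutes in 50 mM ammonium chloride, and wash again.
2. In place of permeabilization, retrieve the antigen in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0 for 30 minutes. Follow with 5 minutes at 95°C, keeping the glass covered. This is the decisive change.
3. Cool, rinse at least three times with PBS, and block overnight in 0.5% BSA.
4. Stain for APT1 alongside TOM20 or GM130, confirming that cells and markers survive.

This has not worked uniformly across laboratories. Process a parallel set with 0.1% Triton for 5 minutes, and adopt the preparation that stains parental cells while leaving knockouts dark.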